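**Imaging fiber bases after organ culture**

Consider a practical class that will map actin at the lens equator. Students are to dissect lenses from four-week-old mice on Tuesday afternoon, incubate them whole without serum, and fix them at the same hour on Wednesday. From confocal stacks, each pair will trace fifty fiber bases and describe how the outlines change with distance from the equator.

Supplement the medium with 1 ng/mL FGF2 before the lenses go in. Otherwise, Wednesday's equatorial fibers will have lost their hexagonal bases and gained extra protrusions. More is not better, because 5–25 ng/mL crowds the tips, so avoid the much higher doses used for explants.

Even 1 ng/mL suppresses the protrusions that slightly older fibers normally carry. Therefore, fix some lenses immediately on Tuesday, stain both sets with phalloidin, and compare matching zones. Have students trace the youngest hexagons in the cultured set and use the fresh set to describe normal protrusions.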